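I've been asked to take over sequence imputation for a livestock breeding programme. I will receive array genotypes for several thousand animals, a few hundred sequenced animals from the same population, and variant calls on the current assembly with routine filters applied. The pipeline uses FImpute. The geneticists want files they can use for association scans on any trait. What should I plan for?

Clean input doesn't guarantee a finished run. FImpute can lose a whole chromosome over a few megabases, as version 2.2 does with high-density sheep data on OAR 3.1, where dropping 70–74 Mb rescues chromosome 10. Those coordinates belong to that setup, so my first pass will use intact chromosomes.

If a chromosome finishes, all its variants stay, however peculiar the marker density looks.

If it aborts, I'll choose a suspect block, for instance one where Minimac3 performs poorly, and make two reruns. One omits the suspect. The other omits a block with the same variant count somewhere else. Should only the first succeed, I'll exclude the suspect and record it as unimputed. Should both succeed, the size of the job may be the trouble, and I'll look at memory. Should neither succeed, or only the control, I'll go through the inputs, memory and other regions before deleting anything.

Then comes the part that matters even if nothing crashes. Finished runs can contain very poor stretches that an overall average won't reveal. I'll divide the sequenced animals into five groups, withhold each from the reference in turn, strip it down to array markers and impute it. For every variant off the array, I'll correlate the imputed genotypes with the sequenced ones, then average in adjacent 1-Mb windows.

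If the profile is uniformly high, the files can go out as they are. If some windows sit far lower, somewhere around 0.7 or worse, they stay in with a flag telling the geneticists to be wary of associations there.

If the team needs a blocked chromosome whole, I'll try Eagle followed by Minimac3 and keep variants with R² over 0.4. In sheep that costs around a third of intergenic and two-thirds of missense variants, so I'd count our own losses and recheck the windows.

I'll queue the intact runs first and release nothing until the accuracy profile is ready.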